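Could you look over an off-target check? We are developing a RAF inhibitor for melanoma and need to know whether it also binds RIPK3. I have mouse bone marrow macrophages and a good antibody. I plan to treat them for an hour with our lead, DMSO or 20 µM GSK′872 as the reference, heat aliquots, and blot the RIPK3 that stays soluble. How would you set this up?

Order recombinant mouse RIPK3 kinase domain first. GSK′872 binds and inhibits purified RIPK3, but expect its cellular melting curve to overlap with DMSO, leaving your blots without a positive control. The evidence comes from few cell types, so you can check your macrophages alongside.

Melt the purified domain with SYPRO Orange, titrating your lead threefold down from 30 µM, with 30 µM GSK′872 as the control. Confirm with an ADP-detection kinase assay. If GSK′872 shifts and inhibits the protein while your lead does neither, kinase domain binding is unlikely.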